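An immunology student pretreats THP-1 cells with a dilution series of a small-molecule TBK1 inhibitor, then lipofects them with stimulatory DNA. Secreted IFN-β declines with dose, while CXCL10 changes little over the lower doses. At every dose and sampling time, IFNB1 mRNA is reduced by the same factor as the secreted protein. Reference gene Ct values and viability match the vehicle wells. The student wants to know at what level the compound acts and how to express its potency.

Divide the fold change in secreted IFN-β by the fold change in its mRNA. The reason comes from how the protein accumulates. Approximately,

P = m × k,

where m is transcript abundance over the collection period and k combines translation, release and survival of the protein. Relative to vehicle,

k / k₀ = (P / P₀) / (m / m₀).

A ratio far below one would mean that protein was missing despite available message. That happens when transfected G-rich DNA shuts down monocyte translation, which CXCL10 can escape, and it calls for measuring translation directly.

Here protein and mRNA fall by the same factor throughout, so the ratio is one. Lower transcript abundance accounts for the whole loss, and polysome gradients would have no discrepancy to explain.

Proceed with the ordinary analysis. Express IFN-β as a percentage of stimulated vehicle wells, fit a four-parameter logistic curve against log concentration, and report the IC50 with its uncertainty across independent experiments. Describe the effect as reduced IFNB1 induction, consistent with TBK1 inhibition.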